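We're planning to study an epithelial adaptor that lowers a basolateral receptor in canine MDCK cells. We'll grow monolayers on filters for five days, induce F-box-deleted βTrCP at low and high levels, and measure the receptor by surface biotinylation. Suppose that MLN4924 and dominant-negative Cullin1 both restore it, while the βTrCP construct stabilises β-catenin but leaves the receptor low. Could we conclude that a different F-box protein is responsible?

Your argument joins two positive results to an elimination, and the elimination assumes that a reagent which interferes with one job of a protein interferes with them all. That needn't hold. A working control establishes activity against that substrate, measured that way, and leaves other targets open.

The two rescues would implicate an SCF ligase. But β-catenin can't certify the construct for your receptor, so you could be setting off through dozens of F-box proteins with the correct one already struck from the list.

There is reason to suspect this with βTrCP. When the adaptor is HIV-1 Vpu, the F-box deletion can rescue one target and leave another unrescued at any tested level, although both need the ligase. Why remains unsettled, and the evidence comes from human 293-derived cells, so it can't tell us what your monolayers will do.

Keep βTrCP as a candidate and inactivate both of its genes together, checking all alleles. Reintroduce βTrCP1 and βTrCP2 in separate lines, both to exclude clonal effects and because adaptors can prefer one, as Vpu prefers βTrCP2. Within each line, compare surface receptor with and without adaptor. Dependence predicts that downregulation will weaken in the knockout and return with the appropriate paralog. Add a ligase-binding mutant of the adaptor if you can, bearing in mind that any difference from wild type surviving the knockout may reflect other lost contacts. Look for a different F-box protein if downregulation persists in the verified knockout while a known βTrCP substrate is rescued.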